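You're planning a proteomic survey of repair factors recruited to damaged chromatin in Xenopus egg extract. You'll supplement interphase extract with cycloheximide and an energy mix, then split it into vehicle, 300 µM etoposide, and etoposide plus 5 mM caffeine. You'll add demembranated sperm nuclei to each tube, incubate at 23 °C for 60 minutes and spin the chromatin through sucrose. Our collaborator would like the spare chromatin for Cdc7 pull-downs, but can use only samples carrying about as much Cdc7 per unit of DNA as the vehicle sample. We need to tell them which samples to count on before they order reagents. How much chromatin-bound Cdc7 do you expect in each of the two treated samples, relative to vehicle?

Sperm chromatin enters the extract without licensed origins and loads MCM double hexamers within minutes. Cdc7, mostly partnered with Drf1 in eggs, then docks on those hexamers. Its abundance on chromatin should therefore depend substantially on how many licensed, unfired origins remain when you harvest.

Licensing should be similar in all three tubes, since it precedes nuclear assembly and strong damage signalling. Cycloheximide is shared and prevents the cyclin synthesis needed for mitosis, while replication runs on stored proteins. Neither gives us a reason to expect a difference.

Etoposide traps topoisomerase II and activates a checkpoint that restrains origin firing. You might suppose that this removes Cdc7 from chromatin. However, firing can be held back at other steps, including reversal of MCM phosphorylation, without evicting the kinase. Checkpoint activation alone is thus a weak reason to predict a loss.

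What state is the chromatin in when it first meets the drug, however? You add sperm last, so there are no nuclei yet. The poison acts throughout decondensation, when topoisomerase II is loading rapidly, and covalent complexes formed then might hinder nuclear growth. You could end up comparing normal nuclei with poorly assembled ones that recruit proteins less well. Caffeine inhibits checkpoint kinases and would leave that defect untouched.

General principles take us only as far as this possibility. The rest comes from a small amount of experimental data: etoposide at time zero gives undersized nuclei and lowers chromatin-bound Cdc7. Caffeine can restore MCM phosphorylation and DNA synthesis while Cdc7 stays low, so recovered replication would not show that a sample suits your collaborator. Findings are mixed across laboratories, and defective assembly remains a proposed explanation for the loss.

My forecast is that etoposide and etoposide plus caffeine will both fall below vehicle, by an amount I cannot predict. Have your collaborator order for the vehicle sample only. My confidence is moderate, so verify this in your own extract by blotting for Cdc7 with equal DNA in each lane.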